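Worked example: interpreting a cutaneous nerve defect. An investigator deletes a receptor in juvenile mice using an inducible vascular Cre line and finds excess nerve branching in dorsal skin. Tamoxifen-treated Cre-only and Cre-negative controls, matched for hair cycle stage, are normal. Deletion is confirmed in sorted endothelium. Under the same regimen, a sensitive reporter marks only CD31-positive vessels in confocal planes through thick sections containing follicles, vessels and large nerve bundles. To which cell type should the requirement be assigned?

The assignment depends on where the driver acts. Difficulty arises with Cdh5-CreERT2 in skin because perineurial cells, which surround nerve bundles, express VE-cadherin and undergo recombination along with endothelium. Receptor loss in these sheaths can itself change branching. When both populations express and lose a gene, the phenotype can be assigned only to Cdh5-expressing cells until a driver that distinguishes them is used.

Here the driver already distinguishes them. Recombined perineurium would appear as reporter-positive, CD31-negative tubes around axons, most reliably on large bundles. Such bundles were examined, with a sensitive reporter and the experimental tamoxifen regimen, and the label was confined to vessels. A further cross to delete the gene in perineurium is therefore unnecessary.

The ordinary interpretation applies. The controls account for effects of Cre, tamoxifen and the floxed allele, and the sorted cells confirm loss of the gene. The investigator should present the reporter images alongside the branch counts and conclude that the receptor is required in endothelium for normal cutaneous nerve branching.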